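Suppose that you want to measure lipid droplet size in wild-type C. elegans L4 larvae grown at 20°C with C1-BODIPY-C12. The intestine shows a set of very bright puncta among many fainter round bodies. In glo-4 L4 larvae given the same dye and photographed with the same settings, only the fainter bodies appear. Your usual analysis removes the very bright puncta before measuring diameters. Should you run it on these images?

**Question 1. When does removing bright objects spoil a droplet measurement?**

It does so when the bright objects are themselves droplets. That is the case in newly formed daf-2 dauers fed C1-BODIPY-C12 from L1 at 25°C, whose bright structures are predominantly lipid droplets. Their labelling pattern stays much the same when a glo-4 mutation removes the gut granules, which are lysosome-related organelles. In those dauers, the bright structures should be kept and scored as droplets. Brightness alone therefore does not tell you which organelle you are seeing.

**Question 2. Which fact decides the present case?**

The very bright puncta are missing from the glo-4 larvae. Those animals lack gut granules, and their stage, dye and imaging settings match the wild type, so the loss identifies the puncta as gut granules. Being at L4 makes that a sensible suspicion, but the mutant supplies the evidence. Whether stage, genotype or protocol explains the contrast with daf-2 dauers is unsettled, and the answer would not alter this reading. You already have the comparison that matters for these particular animals.

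**Question 3. How should you carry out the analysis?**

First, subtract background and outline all labelled objects in a consistent region of the intestine. Second, use the glo-4 images to find the intensity range of the fainter bodies, and set an upper cutoff between that range and the very bright class. Third, apply the same cutoff to every image taken with those settings. Fourth, measure the diameters of the remaining objects and summarize them for each worm. Finally, report the cutoff and give the disappearance of the bright class in glo-4 as its justification.

Keeping the bright puncta here would mix a second organelle into the droplet size distribution. Run your usual analysis and exclude them as gut granules.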